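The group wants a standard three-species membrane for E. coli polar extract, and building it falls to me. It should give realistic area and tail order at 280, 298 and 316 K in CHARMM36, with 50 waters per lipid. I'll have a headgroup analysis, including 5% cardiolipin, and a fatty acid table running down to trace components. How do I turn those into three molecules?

This is a compression job, and the tempting cut is the bottom of the table. Yet rare components can matter collectively. Each interrupts the arrangement of its neighbours, so deleting them all can leave something much readier to solidify.

For us that means losing assorted tail lengths and bend positions, which probably protect fluidity at 280 K. Everyone using my membrane might then take straight, crowded tails for a property of the extract.

The abundant native chains can give too much order on their own, so I'll let the whole table count. Every entry goes into a saturated, unsaturated or cyclopropanated bin, and I'll match those totals together with the headgroups, remembering that cardiolipin contributes four chains. Saturation should be around 37%, which I can't reach with palmitoyl on every sn-1. One lipid will have to go without.

For the unsaturated bin I'll choose oleoyl over native 18:1 Δ11, as moving the double bond to Δ9 can replace some of the lost disruption. The first draft is 72% POPE, 23% PG with paired cy17:0 cis-9,10 chains, and 5% cardiolipin with two palmitoyls, a cy17:0 and an oleoyl.

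Reports from other groups conflict, so before sharing it I'll check area, thickness and trans fraction against the unreduced composition at each temperature, with microsecond replicates at the coldest.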